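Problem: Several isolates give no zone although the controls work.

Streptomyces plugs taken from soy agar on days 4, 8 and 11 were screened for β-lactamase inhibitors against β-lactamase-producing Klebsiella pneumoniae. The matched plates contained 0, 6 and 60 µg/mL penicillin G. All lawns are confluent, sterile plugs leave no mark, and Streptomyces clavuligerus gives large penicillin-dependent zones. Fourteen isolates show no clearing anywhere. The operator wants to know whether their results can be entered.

Action: Enter the results and continue with the screen.

Blank plates call for a retest when the only penicillin concentration used was 6 µg/mL. At that level a weak producer can go unseen, probably because the β-lactamase it leaves uninhibited is enough to save the lawn. Large control zones offer no reassurance in that situation, and the remedy is to add a 60 µg/mL plate and a penicillin-free one.

This run already included both. The lawn grew evenly at the high dose, the sterile plugs were inactive, and sampling covered the usual production window along with earlier and later days. Reliance on the low dose therefore cannot explain the blanks, and there is no fault to correct.

For each of the fourteen isolates, write: "Inhibitor activity was not detected from soy agar on days 4, 8 and 11 at 0, 6 and 60 µg/mL penicillin G." This wording ties the finding to the conditions tested. Move any isolates that did give penicillin-dependent zones on to nitrocefin confirmation as usual.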